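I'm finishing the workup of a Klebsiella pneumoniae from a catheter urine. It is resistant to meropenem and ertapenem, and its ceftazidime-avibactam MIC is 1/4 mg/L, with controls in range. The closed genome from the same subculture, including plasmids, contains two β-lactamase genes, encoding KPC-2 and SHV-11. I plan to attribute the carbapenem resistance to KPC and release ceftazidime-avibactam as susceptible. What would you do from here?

Go ahead as planned. A susceptible ceftazidime-avibactam result can mislead when it is the only ground for dismissing a metallo-β-lactamase, since some producers look susceptible in media with little zinc. Here you have a complete genome from the culture you tested, and both of its β-lactamases are class A serine enzymes. There is no metallo-β-lactamase for the medium to conceal.

Report the isolate as a KPC-positive K. pneumoniae. KPC-2 hydrolyzes carbapenems and is inhibited by avibactam, so it accounts for both findings. SHV-11 is a common chromosomal enzyme in this species and is not a carbapenemase.

Release ceftazidime-avibactam as susceptible at 1/4 mg/L, which is well within the breakpoint of 8/4 mg/L, along with the rest of the panel. The mechanism needs no further bench work.

Notify the clinical team and infection prevention through your usual carbapenemase procedure, and freeze a stock. If the patient is treated and the organism grows again, test the new isolate's susceptibility, as you normally would.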